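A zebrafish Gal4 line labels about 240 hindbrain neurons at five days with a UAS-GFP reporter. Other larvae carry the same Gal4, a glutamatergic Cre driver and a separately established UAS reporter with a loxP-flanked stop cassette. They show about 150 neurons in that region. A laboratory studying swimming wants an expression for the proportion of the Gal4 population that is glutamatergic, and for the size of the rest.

The two counts come from different reporter insertions in different larvae, so nothing guarantees that the 150 lie within the 240.

Let the parent reporter reveal P cells, including T glutamatergic ones. The intersection misses m of those, wrongly labels w other parent cells, and adds x outside cells. Its count is

I = T − m + w + x.

The ratio I/P and remainder P − I are correct only if these errors vanish or cancel. Outside cells raise the ratio and lower the remainder, and averaging more larvae does not remove them. Limited evidence from flies suggests that x can be large, but its size here must be checked.

1. Count the parent and every major transmitter intersection, including the glycinergic one, under matched conditions. Finding I below P does not imply that x is zero.

2. Sum the intersections. Disjoint subsets cannot exceed P, so an excess beyond counting error implies overlap, outside cells or both. Equality is inconclusive because m can offset x.

3. Probe transmitter markers in each intersection to measure purity and overlap. If the distinct cells still outnumber P, suspect outside labelling. Multiplying by purity cannot eliminate x, since outside cells can be truly glutamatergic.

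4. Compare positions, projections and brightness between genotypes, and look for leak in larvae lacking Cre or Gal4.

5. Remove x by design, which is the decisive step. In parent larvae, detect GFP together with vesicular glutamate transporter transcripts by in situ hybridisation. Count all GFP-positive cells P and the double-positive cells D in each animal. The fraction is D/P and the remainder is P − D, because every cell in D belongs to P.

Without step 5, report only the separate counts, with genotype, spread and sample size. Name each population after its drivers, and acknowledge that outside cells could contribute to any swimming phenotype.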